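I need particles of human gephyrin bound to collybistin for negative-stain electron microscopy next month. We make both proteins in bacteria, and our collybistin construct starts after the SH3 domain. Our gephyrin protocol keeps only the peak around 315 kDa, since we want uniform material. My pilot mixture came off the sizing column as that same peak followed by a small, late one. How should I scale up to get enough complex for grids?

Such traces arise when gephyrin trimers and collybistin travel separately, as they do in plain buffer even after SH3 removal. Scaling up is unlikely to help. Instead, collect the roughly 1.2 MDa gephyrin oligomers that your protocol discards, and add collybistin and Folch brain lipids dissolved in 1% dodecyl maltoside, with proteins and lipid each near 17 µM. Either change permits assembly, but together they yield most. After 30 minutes on ice, spin and run Superose 6 with 0.01% detergent. Verify both proteins in the void against single-protein controls containing lipid. Void elution does not guarantee uniform particles.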